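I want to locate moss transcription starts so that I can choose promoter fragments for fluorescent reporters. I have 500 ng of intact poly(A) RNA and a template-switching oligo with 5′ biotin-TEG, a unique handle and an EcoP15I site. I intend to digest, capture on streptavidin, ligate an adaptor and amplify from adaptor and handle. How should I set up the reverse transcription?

Broken RNA is the familiar source of false starts, but yours is intact.

Consider instead whether the reaction has more than one place to act. Conditions chosen for one transformation often reach a second susceptible group and make a near copy of the product. Chemists who link amino esters by heating with base can get unwanted isomers of identical mass, probably because the base also attacks protons at the stereocentres.

You want switching at the RNA's 5′ end, but the primer has a 5′ end too. A switch there, which is plausible but untested, would give a biotinylated, amplifiable byproduct, leaving fewer reads to define weak promoters.

Order the primer with 5′ biotin-TEG as well, followed by an EcoP15I site and 20 T residues. This suppresses primer-containing byproducts, though the evidence is only qualitative. Use at least 100 ng of RNA and about 1.2 µM of each oligo. The poly(A) ends that now bind the beads have no handle and should not amplify exponentially. Before choosing promoters, check unfiltered pilot reads for primer sequence in both orientations.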